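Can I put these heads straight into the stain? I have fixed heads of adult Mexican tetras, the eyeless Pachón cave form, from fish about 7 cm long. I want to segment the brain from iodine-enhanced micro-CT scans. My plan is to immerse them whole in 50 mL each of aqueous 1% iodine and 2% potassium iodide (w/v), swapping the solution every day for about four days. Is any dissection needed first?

Fish lenses soak up so much iodine that they harden the beam and can cast false shadows over the brain. That is why, in fish with developed eyes, you remove them through small cuts beside the cornea before staining. Yours are adult eyeless cavefish, whose lenses degenerated early in development, so that source of artefact is absent. Go ahead and immerse them whole. Keep the braincase shut, because replenished stain should reach the brain in a few days, and scan one head at each swap to see when its slowest region is clearly outlined.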